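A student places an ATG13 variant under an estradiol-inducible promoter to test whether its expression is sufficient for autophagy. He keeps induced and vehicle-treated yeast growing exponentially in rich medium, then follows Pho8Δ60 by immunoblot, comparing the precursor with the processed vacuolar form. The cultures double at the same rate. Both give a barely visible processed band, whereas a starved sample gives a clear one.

**Does this exclude induction?** No. Growth dilutes processed reporter however it is detected. Equal doubling times leave both bands faint, whereas starved cells retain their product.

**What should he do next?** He should arrest both cultures with 200 mM hydroxyurea and blot equal protein at zero, four and eight hours, giving product time to accumulate.

**What would be convincing?** Processing should increase only with induction, while Sch9 remains phosphorylated, indicating active TORC1. Since the evidence covers only one allele, he should confirm autophagic bodies in induced pep4Δ cells without hydroxyurea.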